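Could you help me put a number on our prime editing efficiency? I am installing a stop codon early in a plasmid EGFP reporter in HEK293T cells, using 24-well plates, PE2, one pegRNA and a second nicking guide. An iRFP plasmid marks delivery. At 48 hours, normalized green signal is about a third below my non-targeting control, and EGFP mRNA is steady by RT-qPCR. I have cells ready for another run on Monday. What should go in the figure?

For now, label it as protein reduction, and say that editing is unmeasured and probably lower. Simply directing a nickase to EGFP can dim it. Nobody knows the mechanism, but it can happen with steady mRNA, so your RT-qPCR does not exclude it. Here is the plan for Monday.

1. Set up three matched groups in replicate. Group N gets PE2 and the non-targeting guide. Group P gets PE2 and both targeting guides. Group K gets both targeting guides and Cas9 H840A with no reverse transcriptase.
2. At 48 hours, split each well between cytometry and DNA extraction.
3. Deep-sequence the EGFP target. The percentage of aligned reads carrying exactly your edit is the efficiency for your figure. Show indels beside it.
4. From the normalized signals, plot total loss, 1 − P/N, and background, 1 − K/N.
5. Compare 1 − P/K with the sequenced efficiency. This unvalidated estimate assumes that the effects multiply, that both enzymes cause equal background, and that edited copies are dark. Quote sequencing wherever the two disagree.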